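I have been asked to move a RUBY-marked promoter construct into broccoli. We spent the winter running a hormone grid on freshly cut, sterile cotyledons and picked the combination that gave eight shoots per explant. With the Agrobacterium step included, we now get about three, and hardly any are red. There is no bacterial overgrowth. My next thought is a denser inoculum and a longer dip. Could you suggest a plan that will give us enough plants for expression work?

Your hormone grid was run on tissue that had never met Agrobacterium. Infection alone can remove one to two thirds of the shoots and push the best NAA concentration upward, so the winter's winner may now be short of auxin. A heavier inoculum would not correct that.

Repeat the NAA series on inoculated cotyledons, with cytokinin fixed and several levels above your current one. Then turn to the donor seedlings. Chinese cabbage germinated on 50 µM tenoxicam, which damps immunity, can yield about a third more shoots after infection. The same dose brings no gain during co-cultivation or shoot induction. The evidence is slight, and the compound does not work in every Brassica, so check the timing in broccoli as follows.

1. Prepare a solvent control and three groups receiving 50 µM tenoxicam at just one stage: germination, co-cultivation or shoot induction. Germination is your leading candidate. Allow three replicates of 50 explants, plus an uninoculated reference.
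2. Grow seedlings from sterilised seed, detach the cotyledons, and touch their petioles to a suspension at OD600 0.2 for about two seconds.
3. Give them three days of dark co-cultivation at 23 °C.
4. Induce shoots with cytokinin, your revised NAA, silver nitrate and an antibiotic that suppresses Agrobacterium. Start with ten explants to a plate, 25 °C and 14 hours of light.
5. Pick transformants by their red colour, sparing the tissue kanamycin and hygromycin.
6. Between days 25 and 30, calculate all shoots per explant and red shoots per explant. Root and genotype the red ones, labelled by source, since shoots from one cotyledon may be the same event.

Keep tenoxicam only at a stage where it reliably beats the solvent. Treat the dip and incubation settings as starting points for your crop.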